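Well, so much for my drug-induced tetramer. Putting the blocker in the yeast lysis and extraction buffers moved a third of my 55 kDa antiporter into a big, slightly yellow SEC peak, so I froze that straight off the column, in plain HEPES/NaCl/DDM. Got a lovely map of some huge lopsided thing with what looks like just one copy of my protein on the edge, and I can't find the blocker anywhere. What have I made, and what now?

My bet is a yeast respiratory complex, possibly with one empty antiporter stuck to it. A drug can promote such an association without ending up in the site, so a size shift proves neither oligomerization nor binding. Cytochrome c oxidase would fit the colour. In Pichia or Yarrowia, but not Saccharomyces, also consider complex I, a yellowish, lopsided L of nearly 1 MDa whose antiporter-like ND5 could be your "one copy".

The map should settle this in an afternoon. Dock both and look for an extra subunit whose side chains match your sequence. If neither fits and you have better than about 4 Å, run ModelAngelo without a sequence and search the chains against the host proteome. Send leftover peak for mass spectrometry too, and blot for your tag across the SEC fractions, since a third of the A280 needn't be a third of your protein. Small parallel extractions with blocker and vehicle, followed by FSEC or SEC and a blot, will show whether the blocker really moves it.

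The blocker probably either never bound in the lysate or washed out during drug-free purification, which can happen even with very tight inhibitors. Add it to the purified sample above the protein concentration, typically 100 to 500 µM if solubility allows, for two hours on ice before freezing. If it comes off quickly, also keep it in the SEC buffer at ten or more times its Kd. Retention and late loading vary between proteins and labs, so check binding in DDM by thermal shift and compare the new pocket density with your current map.

If that is your antiporter on the edge, keep the complex, because its mass helps alignment. Dose during extraction to get the particle, then again to fill the site. Treat the association as accidental unless colocalization and co-IP support it, and check for distortion against a partner-free structure.

If it's all host protein, go back to the ordinary antiporter peak. Clean it up with tag cleavage and reverse affinity, or a second tag, and monitor 420 nm for coloured contaminants. Dose it the same way, and plan on a Fab or another fiducial if it's a 55 kDa monomer.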